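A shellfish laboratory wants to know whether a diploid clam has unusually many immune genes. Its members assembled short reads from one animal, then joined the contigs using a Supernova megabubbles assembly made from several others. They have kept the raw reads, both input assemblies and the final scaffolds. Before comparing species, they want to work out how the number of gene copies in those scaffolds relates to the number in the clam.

Each single-copy locus has two alleles. Megabubbles output writes both wherever they are phased, and pooling probably adds further variants. A scaffolder that imports guide sequence can give each allele its own position. The most redundant input therefore predicts the outcome, and many or most complete BUSCOs may become false duplicates. Evidence for the magnitude is narrow, so run BUSCO on both inputs and the output.

It follows that the guide should represent each locus once. Sequence one clam, export with pseudohap2, and take one file. Divergent alleles can survive even this, so look for duplicated BUSCOs, half-depth regions and length beyond that animal's k-mer estimate. Where these reveal haplotigs, apply Purge Haplotigs and reassess.

Now map one animal's reads to the nonredundant assembly. A single locus receives depth d, while two real loci collapsed together receive 2d. Group BUSCOs by their status in the original scaffolds, find each gene's mean depth, and calculate:

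R = median depth of duplicated genes / median depth of single-copy genes.

Do this with and without alignments of mapping quality zero. R near one indicates artifacts, whereas R near two supports real copies worth retaining.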